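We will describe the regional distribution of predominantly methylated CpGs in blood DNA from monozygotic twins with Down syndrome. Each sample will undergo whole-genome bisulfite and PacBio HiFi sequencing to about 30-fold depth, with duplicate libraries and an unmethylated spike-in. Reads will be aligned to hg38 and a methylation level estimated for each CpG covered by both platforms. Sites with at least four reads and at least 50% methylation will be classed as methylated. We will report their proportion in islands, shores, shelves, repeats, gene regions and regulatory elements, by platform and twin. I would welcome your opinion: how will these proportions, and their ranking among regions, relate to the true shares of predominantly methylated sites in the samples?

Your target is the share of predominantly methylated sites, so the 50% cutoff matches the quantity you want. It could still shape the results if many sites lay close to it, where sampling noise or a small platform bias flips the call. In blood, though, most CpGs are either nearly unmethylated or heavily methylated. At 30-fold depth, a site at 10% or 85% will rarely be misclassified, and few sites will be near your four-read minimum. Shores and enhancers have more intermediate sites and may shift by roughly a few points, far less than the gap between islands and repeats.

The platforms also have different errors. Bisulfite libraries can favour methylated fragments, while HiFi infers methylation from polymerase kinetics and can soften the extremes. Your spike-in checks false positives, and neither bias is likely to push many clearly high or low sites across the midpoint.

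Restricting the analysis to shared CpGs drops some poorly mappable repeats and GC-rich sequence. This matters for claims about satellites or the youngest repeats, but the retained sites should represent the broad categories well.

I would expect your proportions to fall within roughly a few percentage points of the true shares among jointly covered sites, and the broad ranking to be right. Islands and promoters should be lowest, shores and many enhancers intermediate, and shelves, gene bodies and repeats highest, in both twins and on both platforms. Categories separated by only a point or two may swap places, but the design is sound for the description you intend.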